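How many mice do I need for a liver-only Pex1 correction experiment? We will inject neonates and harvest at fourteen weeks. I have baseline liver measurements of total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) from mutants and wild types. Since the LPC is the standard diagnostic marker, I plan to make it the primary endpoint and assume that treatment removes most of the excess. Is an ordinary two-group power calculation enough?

Change the endpoint first, because your expected effect on C26:0-LPC should be about zero, even in liver. This small pool turns over differently from the bulk of C26:0 and can stay elevated for months while total C26:0, histology and gene expression recover. Power on hepatic total C26:0 instead. For 80% power at a two-sided 5% level, use roughly n = 16σ²/δ² per group, where σ is its standard deviation and δ is the smallest worthwhile drop. Keep the LPC as a secondary measure, since evidence for its persistence is limited to one model.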